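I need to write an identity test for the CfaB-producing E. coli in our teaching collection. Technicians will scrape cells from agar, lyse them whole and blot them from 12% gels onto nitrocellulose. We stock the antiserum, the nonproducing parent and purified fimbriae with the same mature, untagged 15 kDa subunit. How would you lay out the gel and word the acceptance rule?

Start from what differs between your specimen and your benchmark: one is unfractionated, and the other has had nearly everything else removed. A benchmark tells you where to look only if it experiences the same influences as the specimen, and purification can take some of those influences away.

With CfaB, what it takes away is something in lysate that slows the band. Nobody knows which component is responsible, but the purified subunit slows too when lysate is added back. A technician told to match the pure band could therefore fail a perfectly sound stock for running high.

Write the test around a standard mixed into lysate, beginning with its first use. Grow the parent on the same agar and match cell equivalents. Add fimbriae to some of its lysate before the sample buffer, enough to resemble the test band in intensity. Load pure fimbriae, spiked parent, test stock and unspiked parent in that order. Set the positional tolerance from your own repeat runs, because the shift's size isn't well established. For the rule, I suggest: "Accept if the test band aligns with the spiked standard and is absent from the parent. Both bands may lie somewhat above the pure standard."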